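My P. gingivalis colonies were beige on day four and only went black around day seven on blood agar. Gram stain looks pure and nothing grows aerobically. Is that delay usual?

Yes, that is normal. P. gingivalis colonies usually start cream or beige and blacken over roughly five to ten days as they accumulate haem pigment from the blood. With a pure Gram stain and no aerobic growth, there is no reason to change anything.

If you would like earlier colour, use laked blood, keeping the usual 5 µg/mL haemin and 1 µg/mL menadione. Subculture at around five to seven days, as the colonies darken, because viability falls on old, fully black plates.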